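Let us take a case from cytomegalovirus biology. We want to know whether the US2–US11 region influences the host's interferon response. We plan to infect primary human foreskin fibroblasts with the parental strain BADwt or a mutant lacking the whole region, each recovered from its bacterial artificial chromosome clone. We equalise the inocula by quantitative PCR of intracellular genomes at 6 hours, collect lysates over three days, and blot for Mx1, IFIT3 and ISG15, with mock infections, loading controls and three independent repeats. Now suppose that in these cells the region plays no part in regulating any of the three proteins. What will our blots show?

Consider what a fibroblast meets after you add the inoculum. Within minutes, viral glycoproteins engage its surface, and entry delivers tegument proteins and DNA. Over the next few hours it activates IRF3, starts transcribing IFIT3 and ISG15, and secretes interferon, which induces Mx1 in itself and its neighbours. Meanwhile, viral antagonists such as pp65, IE1 and IE2 begin to restrain that response. Their genes lie outside US2–US11, so the cell faces them with either virus.

Could the cell nevertheless experience two different doses? Your six-hour PCR counts genomes before replication, but misses dense bodies and any interferon carried in the stock. A severalfold imbalance in these could shift the early bands. However, closely related viruses prepared in the same way are unlikely to differ that much, and matching intracellular genomes controls the main stimulus well. I would suspect this only if a difference changed from one stock preparation to the next.

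Could the infections drift apart over three days? The mutant-infected cell keeps more MHC class I on its surface, but your dish contains no T cells or NK cells to respond to that. The region is also dispensable for growth in fibroblasts, so both cultures should pass through the replication cycle at about the same pace and remain comparable at harvest.

You should therefore see essentially the same pattern for BADwt and the mutant at each time point. Mock lanes should be faint or blank, while both viruses should raise Mx1, IFIT3 and ISG15, probably clearly by the first day. The bands may then plateau or fade as viral antagonism takes hold, with timing that depends on the protein and the dose. Whatever that time course is, the two viruses should share it, with even loading controls and no reproducible difference across your three repeats.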